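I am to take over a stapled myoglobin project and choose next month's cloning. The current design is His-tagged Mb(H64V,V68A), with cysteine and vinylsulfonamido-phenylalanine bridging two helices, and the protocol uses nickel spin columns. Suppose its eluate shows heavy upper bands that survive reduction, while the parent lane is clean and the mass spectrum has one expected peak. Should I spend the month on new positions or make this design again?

What catches my eye is that this design would have been judged only after tagged nickel purification. That route can give oligomers of stapled myoglobin at perfectly good sites. New positions put through the same protocol could look just as bad, and an exact repeat would tell me little.

Bands that survive reduction are not disulfides, and one mass peak doesn't argue them away. Chains with an open electrophile and a free cysteine can join each other. I don't know why the tagged route gives more of this. It might be the tag or the higher pH, and the evidence is only qualitative, so I want both preparations on my own gel.

Since myoglobin is easy to purify without a handle, I'll delete the tag. I'll lyse in 20 mM potassium phosphate, 10 mM NaCl, pH 6.0, load SP Sepharose, and raise NaCl linearly to 500 mM across 60 minutes at 1 mL/min. After concentrating over a 10 kDa membrane, I'll incubate overnight near pH 8.5 and exchange into 50 mM potassium phosphate, pH 7.0. One aliquot will skip the incubation, because I can't say whether it will close staples or feed dimer formation.

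I expect mostly monomer, though a quarter or so of dimer wouldn't surprise me. This staple is invisible by mass alone, so I'll add iodoacetamide and look for chains that gain 57 Da. If many do, I'll keep the positions and express with 2 mM chloroacetamido-phenylalanine, watching for a 36 Da loss. It staples more completely at good myoglobin sites, though it may not save this one.

If oligomers persist, I can collect monomer by gel filtration, or else change the electrophile or site. If fully stapled protein proves too unstable or inactive, I'll drop the design. For now, the month goes to the same positions, untagged and purified by ion exchange.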